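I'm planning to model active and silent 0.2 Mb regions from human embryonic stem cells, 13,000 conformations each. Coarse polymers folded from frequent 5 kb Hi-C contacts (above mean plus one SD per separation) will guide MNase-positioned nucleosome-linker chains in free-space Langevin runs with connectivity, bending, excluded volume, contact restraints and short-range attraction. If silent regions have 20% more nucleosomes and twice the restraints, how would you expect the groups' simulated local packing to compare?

I'd expect the silent regions to pack more tightly, with more neighbours per nucleosome and larger, denser clusters. Having 20% more nucleosomes in the same DNA shortens the linkers and gives the attraction more partners, while twice the restraints pull more distant segments together.

Could leaving out the nuclear boundary spoil that? It would if confinement set the local density, but a 0.2 Mb region is far smaller than a nucleus, and your chains are held together by their restraints and attraction. Missing crowding may shift absolute densities, but both groups share that condition, and it shouldn't reverse their order. The active regions should come out looser, with smaller clusters separated by more open stretches.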